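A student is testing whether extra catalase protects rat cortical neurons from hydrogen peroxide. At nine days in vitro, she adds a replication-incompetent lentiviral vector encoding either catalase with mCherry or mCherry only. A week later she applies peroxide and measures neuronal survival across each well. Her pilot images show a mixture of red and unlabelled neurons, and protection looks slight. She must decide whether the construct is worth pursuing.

**Why might dropping the construct be premature?**

Untransduced neurons dilute any protection, so reaching half the cells could roughly halve the apparent benefit. By day nine, a hyaluronan-rich matrix appears to restrict the access of vector added alone.

**How should she repeat the delivery?**

She should freshly prepare bovine testicular hyaluronidase at 90 U/mL in complete medium, warm it, and add it to conditioned medium as one-third of the final volume, giving 30 U/mL. Vector follows immediately, and both remain for a minimum of two days. Catalase and control wells receive identical treatment. Seven days later, she should count red cells among NeuN-positive cells in unchallenged wells before interpreting protection.

**What must she verify before trusting the survival result?**

Extra death is not expected at this dose, but the evidence is sparse. She should stain sister wells given 0, 10 or 30 U/mL with propidium iodide and Hoechst after three and seven days. She should also test whether the enzyme changes peroxide sensitivity, lowering or omitting it if so.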